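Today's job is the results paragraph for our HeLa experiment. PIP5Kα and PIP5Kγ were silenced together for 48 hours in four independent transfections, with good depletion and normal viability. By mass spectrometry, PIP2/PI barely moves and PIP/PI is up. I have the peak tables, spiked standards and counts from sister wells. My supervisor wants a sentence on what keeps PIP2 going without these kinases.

That sentence assumes PIP2 was maintained, which I don't yet know. This double knockdown can reduce PI itself without killing cells. If PI and PIP2 each dropped by a fifth and PIP stayed put, I would see exactly our pattern. The evidence for PI loss is narrow, so our own peaks must decide.

For each transfection, I'll compare PI over its standard between equally seeded silenced and control wells, checking counts for missing cells. Unless the confidence interval rules out a drop big enough to matter, I'll recalculate each lipid over its standard per cell.

Will four transfections be enough then? For 80% power I need roughly 16 × (CV/d)² per group, where CV is the control coefficient of variation and d is the fractional loss. If both are 0.2, that means sixteen. Protein may do no better, so my paragraph may have to say that the PIP2 change is undetermined.

In that case I'll propose titrating two pan-PIP5K inhibitors for half an hour, verifying PI again. Explanations involving compensation can wait until PIP2 is shown to hold.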